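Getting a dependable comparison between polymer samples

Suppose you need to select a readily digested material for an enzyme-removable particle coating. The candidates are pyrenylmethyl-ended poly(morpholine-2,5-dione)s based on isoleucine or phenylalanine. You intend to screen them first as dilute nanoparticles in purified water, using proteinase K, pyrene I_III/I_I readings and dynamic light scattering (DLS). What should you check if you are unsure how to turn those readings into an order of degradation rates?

Confirm the direction with a hydrolysed control, then compare how soon each enzyme curve peaks. Looking for a falling ratio works for free pyrene leaving micelles, but these particles begin at a water-like value near 0.6 and gain roughly 0.06 to 0.08 on hydrolysis. With proteinase K the ratio then loses part of that gain, so one late reading can put samples in the wrong order.

The cause is unresolved. The label might move into less polar surroundings, or cleavage might release fragments with a different intrinsic ratio. These steps apply in both cases.

1. Precipitate the polymer from acetonitrile into 0.3% (w/v) aqueous poly(vinyl alcohol) and purify the particles. Repeat baselines should agree to about 0.01, which matters with so small a signal.
2. Dilute to about 6.5 µg/mL in purified water. Excite at 339 nm and divide the intensity at 387 nm by that at 376 nm.
3. Read triplicates with and without 2 mM NaOH by fluorescence and DLS, before and after 24 hours at 37 °C. Only treated samples should shift and lose count rate. The phenylalanine polymer rises in base, while your control will have to show whether the isoleucine polymer does. Do not use the final value as a target for enzyme runs.
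4. Add proteinase K at about 167 µg/mL to fresh particles at 37 °C. Read frequently at first and continue past the peak, allowing roughly one to ten hours for it to appear.
5. Order the polymers by peak time, which gives the same ranking as DLS. Do not derive a percentage degraded or a completion time. About a third of the count rate is left at the peak, and DLS sizes are unreliable from then on.

If the control rises and loses counts while blanks stay steady, take the earliest-peaking polymer forward to coating tests. If blanks drift just as much, or nothing shifts, make the selection by DLS.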